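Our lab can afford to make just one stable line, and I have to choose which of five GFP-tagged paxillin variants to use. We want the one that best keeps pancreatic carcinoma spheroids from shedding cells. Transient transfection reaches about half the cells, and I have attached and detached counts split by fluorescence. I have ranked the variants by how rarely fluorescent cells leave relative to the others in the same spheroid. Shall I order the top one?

Rerank them first. A variant that drives neighboring cells out could top your ranking while increasing total shedding.

Run each alongside separate GFP-only spheroids of comparable size and transfection rate. Calculate detached cells over counted cells, then take variant minus control for the entire population, the fluorescent cells and the nonfluorescent cells. Choose a variant that consistently lowers shedding overall and in fluorescent cells across independent transfections. A rise among nonfluorescent cells only suggests an effect on neighbors until you reproduce it with labeled, never-transfected cells mixed in.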